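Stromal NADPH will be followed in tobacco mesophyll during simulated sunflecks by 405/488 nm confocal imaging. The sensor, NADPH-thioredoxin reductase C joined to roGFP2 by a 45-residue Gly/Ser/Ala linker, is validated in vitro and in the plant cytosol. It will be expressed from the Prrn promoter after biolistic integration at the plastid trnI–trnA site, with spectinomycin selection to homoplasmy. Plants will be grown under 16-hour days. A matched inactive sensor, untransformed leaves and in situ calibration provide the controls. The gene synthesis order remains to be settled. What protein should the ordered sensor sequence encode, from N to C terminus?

The sequence depends first on where the protein is made. Stromal sensors expressed from the nucleus need a transit peptide, but a gene integrated at trnI–trnA is translated by plastid ribosomes, inside the destination compartment. A transit peptide would serve no purpose and might be left incompletely removed, impairing folding or stability. This also applies to the native presequence of NTRC, which must be excluded if the sequence is taken from a full-length plant gene.

Removing that presequence raises the question of whether the new amino terminus will support accumulation. Plastid translation needs an initiator methionine, and the following residues can influence both yield and turnover. However, Prrn with a suitable leader and a high genome copy number usually provides ample protein, and a ratiometric measurement does not require maximal expression. An added stabilising peptide would alter a validated sensor without a demonstrated need.

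The linker is the next candidate for failure. Forty-five residues of glycine, serine and alanine are unlikely to trouble plastid ribosomes, and the same tether already works in plant cytosol. Plastids do recombine direct repeats efficiently, so a repetitively encoded linker could shorten during selection to homoplasmy. That risk belongs to the DNA and can be addressed with synonymous codons, leaving the protein unchanged.

Finally, the stroma could affect function. NTRC is naturally stromal, so its FAD cofactor and folding requirements are met, and roGFP2 matures well there. Exchange with native redox partners and light-driven pH changes could influence the response, but roGFP2 ratios are largely insensitive to pH over this range, and partner effects are a matter for the planned controls and calibration. No extra domain would clearly help.

The order should encode an initiator methionine, mature NTRC as in the validated sensor, the unchanged 45-residue linker and roGFP2, followed by a stop, with no transit peptide or other targeting sequence. Confidence in this design is high. The single precaution is to encode the linker with varied, non-repeating codons.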